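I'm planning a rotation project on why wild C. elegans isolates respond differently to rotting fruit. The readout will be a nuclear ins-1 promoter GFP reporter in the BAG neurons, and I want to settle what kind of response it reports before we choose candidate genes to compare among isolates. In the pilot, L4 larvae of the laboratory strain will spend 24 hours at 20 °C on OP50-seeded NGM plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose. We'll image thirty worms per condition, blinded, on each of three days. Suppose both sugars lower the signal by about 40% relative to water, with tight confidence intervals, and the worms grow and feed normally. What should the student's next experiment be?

The two glucoses contribute equally to osmolarity, but only D-glucose is readily metabolised by worms or OP50. An equal 40% fall therefore argues against calories or bacterial fermentation as the cause. The tempting reading is that the reporter responds to osmotic strength, and that the student should move on to osmosensing genes.

Imagine, though, that those genes led nowhere after a rotation of careful work. The weak link would most likely be the assumption that L-glucose is invisible to the animal. It is still a sugar, and being indigestible does not prevent a molecule from being detected. A receptor that tolerates both mirror forms, in BAG or an upstream neuron, would produce exactly your result.

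That possibility deserves weight here. Adding 40 mM is a fairly modest osmotic step on plates already containing salt and phosphate, although worms could still notice it. More importantly, every solute in the pilot is a glucose, so nothing yet separates sugar detection from osmolarity, and those lead to different candidate genes.

I am less troubled by the other explanations. Normal growth and feeding make starvation or developmental delay unlikely. BAG responds to carbon dioxide and oxygen, but altered bacterial respiration should distinguish the two sugars. Blinding and tight intervals across three days leave little reason simply to repeat the pilot.

The student should next compare water, both glucoses and 40 mM sorbitol side by side, with the same timing and blinding. Sorbitol supplies the same osmotic load without the sugar ring or added ions. Register the direct sorbitol versus glucose comparison, and take the one precaution of pouring and drying all plates together. A matching fall would support osmotic candidates, whereas sorbitol resembling water would point towards chemical detection of sugar. I am quite sure this experiment should precede gene selection, but I would put the osmotic explanation at only about even odds, which is too low to build the rotation on.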